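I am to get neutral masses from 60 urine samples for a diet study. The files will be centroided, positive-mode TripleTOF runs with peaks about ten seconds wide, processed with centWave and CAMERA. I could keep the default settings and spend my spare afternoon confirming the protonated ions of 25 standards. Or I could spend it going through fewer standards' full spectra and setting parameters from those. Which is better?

The first route would test an automatic cutoff using only the most conspicuous signals. A cutoff can pass all of those and still erase the small, real ones. Mammary cell cultures have this problem: counting visible organoids misses progenitors that make tiny clones, so productive wells are scored as empty.

My tiny clones would be adducts and fragments. The default prefilter wants three scans at intensity 100 or more, and on these data it can discard most companions while keeping most protonated ions. My check would pass, yet CAMERA, which needs two related ions, would leave many compounds without masses.

I'll take the second route. I'll list co-eluting companions for standards spanning the retention and intensity ranges, especially early eluters. Then I'll start at `prefilter = c(0, 0)` and `snthresh = 6`, group with `groupFWHM`, and loosen `groupCorr` if it splits known pairs. Any stricter setting has to keep my listed companions.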